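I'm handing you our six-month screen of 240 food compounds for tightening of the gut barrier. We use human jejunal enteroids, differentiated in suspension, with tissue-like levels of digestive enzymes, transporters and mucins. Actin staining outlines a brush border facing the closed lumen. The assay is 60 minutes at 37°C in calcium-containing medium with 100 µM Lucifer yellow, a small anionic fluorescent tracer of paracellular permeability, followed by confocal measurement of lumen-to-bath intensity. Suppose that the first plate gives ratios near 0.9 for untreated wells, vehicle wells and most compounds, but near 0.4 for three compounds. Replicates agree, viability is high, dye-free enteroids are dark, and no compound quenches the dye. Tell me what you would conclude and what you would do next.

Three hits look tempting, but the untreated wells bother me. A closed, healthy epithelium in calcium should largely exclude Lucifer yellow for an hour, and ours nearly match the bath. Calling 0.4 tightening assumes that the dye gets in between the cells, and we haven't measured its route.

Could the signal be optical? Dark dye-free enteroids exclude autofluorescence, and quenching has been checked. Stray bath light shouldn't fall reproducibly with three particular compounds. Dying or inverted enteroids don't fit the viability and the inward brush border either.

That leaves real leakiness or passage through the cells. Handling could have opened the junctions, and a ratio just under one is what passive equilibration would give, which counts in its favor. But these are otherwise well-differentiated enteroids, and I'd expect handling damage to vary more between wells.

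Suppose instead that the junctions are fine. The bath touches the basolateral surface, the cells have tissue-like transporter levels, and Lucifer yellow is an organic anion. I know that it can be carried by probenecid-sensitive transporters in other cells, and that jejunum has apical export pumps such as MRP2 and BCRP. Basolateral uptake followed by apical export could fill a tiny closed lumen. Many food compounds, especially flavonoids, inhibit such transporters, so they would lower the ratio without harming cells or quenching anything. That explains both the odd baseline and the hits. I lean toward it, though only moderately, since labs' results differ on whether enteroids pump this dye into their lumens, but the risk is six months spent finding transport inhibitors.

I'd hold the screen and run one plate with vehicle, the three compounds and an anion transport inhibitor mix such as probenecid with MK-571. Every well would get Lucifer yellow together with a small, neutral, differently colored dextran, with EGTA-treated wells showing what open junctions look like. If untreated lumens exclude dextran and the inhibitors mimic the hits, transport is the likely route and we change tracer. If both tracers enter regardless of inhibitors, we have a leaky baseline to fix before retesting. For now, these compounds reduce luminal dye accumulation, and I wouldn't call them barrier tighteners.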